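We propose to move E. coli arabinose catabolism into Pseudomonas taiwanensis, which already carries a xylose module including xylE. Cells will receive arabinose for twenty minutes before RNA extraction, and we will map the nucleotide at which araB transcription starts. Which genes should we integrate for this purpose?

The customary set, araCBAD plus the transporter gene araE, adds uptake to a host that may have enough. Driving one step beyond need can reduce overall output, and in this background araE can cause long, uneven lags on arabinose, probably through overexpression, whereas araCBAD alone supports good growth. Laboratories disagree, so anyone measuring growth should compare both versions before adding more transport.

For that defect to mislead you, however, your answer would have to depend on how well the cells grow. You are locating the end of a transcript after a brief induction, and a struggling cell still carries the same araB promoter. Integrate the customary set with its native promoters, induce, and map the start as proposed.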